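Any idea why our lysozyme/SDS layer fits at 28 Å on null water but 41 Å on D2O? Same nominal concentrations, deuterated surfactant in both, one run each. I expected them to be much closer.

The two contrasts probably see different parts of the same film. On null water, deuterated SDS dominates, so the thickness is weighted towards the surfactant at the top. On D2O, that SDS is nearly matched to the subphase, and you mainly see the protein extending below it. Single slabs could therefore give 28 and 41 Å with nothing wrong.

Fit both curves together with two layers, starting with 10 to 15 Å of mostly surfactant above 25 to 35 Å of hydrated protein that can contain some SDS. Allow for hydrogen exchange, which takes lysozyme from about 2.0 × 10⁻⁶ Å⁻² in null water to about 3.4 × 10⁻⁶ in D2O. If one structure fits both, you're done.

If it doesn't, check the D2O scale factor, subphase value and background, since errors there readily shift the thickness. After that, suspect that the films really differed. These layers can evolve for hours, and near charge neutrality small mixing differences matter, so compare surface ages, early and late time slices, and any cloudiness. Check the buffers too, as pD is about 0.4 above the meter reading.

Tensiometry or ellipsometry in both solvents would test that without beam. If you do get more time, repeat the D2O run at a matched age and add hydrogenous SDS on D2O to constrain the total thickness.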